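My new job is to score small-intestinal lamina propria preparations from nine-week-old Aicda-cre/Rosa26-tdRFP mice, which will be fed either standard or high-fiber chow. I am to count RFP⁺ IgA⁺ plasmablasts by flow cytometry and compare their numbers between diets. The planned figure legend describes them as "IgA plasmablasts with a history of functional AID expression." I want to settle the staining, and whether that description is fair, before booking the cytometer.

When does this kind of label mislead? It does so when it is taken as proof of memory. In young unimmunized BAC Aicda-cre/Rosa26-LacZ mice, transitional T2 cells in the spleen are marked about as commonly as mature B cells, so a marked cell need not have responded to antigen. Labs don't all find the same thing, and for a memory sort I would first check T2 labeling in our own tdRFP animals.

But every cell I am counting makes IgA. Switching to IgA requires AID, so each of these cells, or an ancestor, expressed the working enzyme. That holds whether RFP came on during development or during a response in the gut. The legend claims nothing more, and no T2 result could overturn it. The ordinary workflow will do.

1. I'll take the same length of intestine from each mouse and remove the Peyer's patches, to keep their cells out of the preparation.
2. I'll strip the epithelium and digest the remaining tissue, handling both diet groups side by side.
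3. I'll stain for viability, CD45, B220 and CD138. Then I'll fix under conditions that preserve RFP, permeabilize, and stain for IgA and Ki-67, which helps separate dividing plasmablasts from resting plasma cells.
4. I'll set compensation with single-color controls and place the RFP boundary using gut cells from a Cre-negative littermate.
5. I'll gate live, single IgA⁺ plasmablasts and record the RFP⁺ fraction, using counting beads for absolute numbers. Any RFP⁻ IgA⁺ cells have a history of AID too, since a reporter can miss cells.
6. I'll compare the diets with each mouse as one replicate.

This question calls for no extra memory markers. I'll book the cytometer and keep the legend as written.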